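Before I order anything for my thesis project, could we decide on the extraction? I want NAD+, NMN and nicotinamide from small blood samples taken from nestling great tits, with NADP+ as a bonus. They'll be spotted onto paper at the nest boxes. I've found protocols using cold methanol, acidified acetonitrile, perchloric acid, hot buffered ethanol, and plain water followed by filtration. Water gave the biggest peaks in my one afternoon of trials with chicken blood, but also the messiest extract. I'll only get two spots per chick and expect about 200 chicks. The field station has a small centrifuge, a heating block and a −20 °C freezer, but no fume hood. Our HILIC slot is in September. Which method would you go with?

I'd use hot buffered ethanol, which inactivates enzymes, suits HILIC and needs no hood. Water can leave enzymes active, and NAD+ can rise in water extracts of human blood spots even at −20 °C. Bird blood may differ, but I wouldn't store water extracts until September.

1. Spot a measured 10 µL, dry promptly and freeze with desiccant, moving to −80 °C when possible.
2. Near September, extract one whole spot with labelled standards in 200 µL of preheated 75% ethanol containing 10 mM ammonium acetate, capped, at 80 °C for three minutes.
3. Chill, spin and match the supernatant to your starting mobile phase. Keep the second spot for repeats.

Before fieldwork, test recovery and storage using chicken blood, comparing plain and guanidinium-coated cards, because NAD+ breakdown produces your other two targets. Check stored extracts separately, for gains as well as losses. If heating causes losses, use cold 40:40:20 acetonitrile/methanol/water with 0.1 M formic acid in the main lab, neutralising promptly with ammonium bicarbonate.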